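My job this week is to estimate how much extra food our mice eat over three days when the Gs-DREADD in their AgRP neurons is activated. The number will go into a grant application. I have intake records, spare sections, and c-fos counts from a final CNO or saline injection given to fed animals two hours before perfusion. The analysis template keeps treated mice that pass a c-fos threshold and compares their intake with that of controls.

The receptor couples to Gs, yet inclusion depends on c-fos, which suits Gq. In AgRP neurons, Gs can phosphorylate CREB and increase feeding for days without detectable c-fos. That filter could discard real responders and distort my estimate, so I am removing it. I will confirm expression by immunostaining the tag in both groups, blind to intake, and compare 72-hour consumption among all correctly targeted mice. To verify signalling, I will compare the groups' percentages of tagged cells containing phosphorylated CREB. Evidence for this split is limited, so I will report both markers.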